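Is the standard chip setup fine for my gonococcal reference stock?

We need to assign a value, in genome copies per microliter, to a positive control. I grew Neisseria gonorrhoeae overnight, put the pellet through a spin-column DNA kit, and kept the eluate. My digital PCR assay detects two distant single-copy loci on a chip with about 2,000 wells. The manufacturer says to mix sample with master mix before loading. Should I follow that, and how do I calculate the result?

Yes, follow the manufacturer's instructions. Order of addition matters when you want to count intact gonococci. PCR reagents can lyse those cells in the tube, scattering DNA that should have stayed in one well. For that job, you load cells in medium first, then mix, then oil. Your sample is a column eluate, so there are no cells left to protect. Premixing is appropriate and distributes the template evenly.

1. Estimate the DNA concentration, for example by fluorometry, and dilute in low-EDTA buffer so that you expect roughly 0.5 to 1.5 copies per well. Prepare a second dilution if the estimate is uncertain.
2. Combine master mix, primers, probes, water and a known volume of diluted DNA, bringing the master mix to 1x. Mix thoroughly and spin briefly.
3. Load the chip in one pass, seal it, and run your usual cycling program. Include replicates and a no-template control.
4. For each locus, find the fraction of valid wells that are negative, q. Mean copies per well equals −ln(q).
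5. Divide by the well volume in microliters. Multiply by the reaction volume over the template volume, and then by any earlier dilution factor, to get copies per microliter of stock.
6. Compare the two loci. They should be close, in which case you can report their mean. If they differ clearly, check the thresholds and assay performance, remembering that DNA from growing cells can have more copies of loci near the replication origin.

Count every well positive for a locus, whether or not the other locus appears there too. Extraction shears chromosomes, so distant targets usually travel separately and plenty of single positives are expected. They do not indicate a problem with your setup.

Finally, confirm that your dilutions give matching stock concentrations and that the blank is clean. Then freeze the stock in small aliquots labeled with the assigned value.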